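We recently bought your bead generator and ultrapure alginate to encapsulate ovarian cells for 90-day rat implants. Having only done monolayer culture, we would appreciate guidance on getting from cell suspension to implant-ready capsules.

The simplest route is to aggregate the cells, encapsulate them in plain alginate and confirm secretion before implanting. Practice with empty beads first, then with one spare cell preparation.

Culture the cells for 24 to 48 hours in low-attachment microwells to form aggregates of about 100 µm. For estradiol, include both granulosa and theca cells, since theca supplies the androgen precursor. Use fresh isolates, as prolonged monolayer culture encourages luteinization. Meanwhile, dissolve the alginate overnight at 2% in calcium-free, HEPES-buffered saline and filter at 0.22 µm. Check your grade, as high-guluronate alginate makes more durable uncoated beads.

Rinse the aggregates in saline and gently mix to give 1.5 to 1.8% alginate with 2 to 5 million cells per mL. For an electrostatic model, start with a 0.4 mm nozzle, 5 to 7 kV, 10 mL/h and a 2 cm gap, aiming for 500 to 700 µm beads. Collect in buffered, isotonic 50 mM calcium chloride with 1 mM barium chloride for durability. Gel for five to ten minutes, wash three times in saline containing 2 mM calcium and return to medium. Avoid PBS, citrate and EDTA, which weaken the gel.

If beads are too large, raise the voltage or use a finer nozzle. Tails usually call for a longer drop, and clogging for straining the aggregates beforehand.

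Before surgery, look for intact beads, few protruding cells and viability above about 80%. Measure estradiol over 24 to 48 hours with FSH and LH, against a medium blank, and use that output to match doses between batches. If it is low, add androstenedione to a test well, as recovery points to inadequate theca function.

Implant in an omental pouch for easy retrieval, ideally using donors and recipients of one inbred strain. Unrelated donors may warrant a 0.1% poly-L-ornithine coat covered with more alginate. Before committing to 90 days, run a four-week pilot in ovariectomized rats with two doses and empty-bead controls, checking estradiol, uterine weight and capsule overgrowth.

In the main study, measure estradiol weekly through day 90. With coated, calcium-gelled capsules it may fall from around day 40 to 60, even while cells stay viable and progesterone, FSH and LH hold steady. This varies between labs for unknown reasons, and uncoated beads can maintain output. If estradiol alone falls, check explants for calcification with von Kossa staining and try gelling with strontium chloride, which may prevent both the deposits and the decline.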